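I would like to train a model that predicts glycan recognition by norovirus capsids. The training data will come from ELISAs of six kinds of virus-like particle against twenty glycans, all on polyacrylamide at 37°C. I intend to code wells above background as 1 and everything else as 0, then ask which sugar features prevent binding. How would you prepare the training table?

A table coded that way risks teaching the model that a reagent's failure is a capsid's preference. Canine norovirus particles can bind Lewis b on albumin while giving nothing on polyacrylamide, so a true ligand can enter your data as a zero. In a few experiments, they also bind weakly at 4°C to glycans that are negative at 37°C. For your six particle types, do not treat the carriers as interchangeable or albumin as the reference.

Run every available glycan on both carriers, then repeat the negatives with 4°C incubations. When only one conjugate binds, count it provided that unrelated glycans on that carrier are blank. Compare each particle's overall pattern with its binding to phenotyped saliva coated at 1:1,000, but keep those mixtures out of the single-glycan labels.

Store carrier and temperature with every reading. Train on three labels: bound on at least one carrier at 37°C, bound only at 4°C, and no binding detected with the listed conjugates at either temperature.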